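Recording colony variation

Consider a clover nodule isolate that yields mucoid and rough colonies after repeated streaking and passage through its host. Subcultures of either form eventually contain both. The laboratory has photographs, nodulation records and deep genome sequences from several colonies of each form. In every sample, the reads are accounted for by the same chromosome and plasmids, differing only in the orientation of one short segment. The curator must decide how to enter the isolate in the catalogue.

The isolate should be entered as one strain with two colony forms. Persistence alone would not justify this, since tightly associated organisms can stay together on plates and in nodules. Where that remains possible, colonies need vigorous dispersal with detergent, followed by tests of whether their descendants breed true. Here, however, sequencing shows that both forms share one genome, with no second organism present, so there is nothing to separate. The curator assigns one accession number, describes both appearances and their culture conditions, and freezes stocks in the ordinary way.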